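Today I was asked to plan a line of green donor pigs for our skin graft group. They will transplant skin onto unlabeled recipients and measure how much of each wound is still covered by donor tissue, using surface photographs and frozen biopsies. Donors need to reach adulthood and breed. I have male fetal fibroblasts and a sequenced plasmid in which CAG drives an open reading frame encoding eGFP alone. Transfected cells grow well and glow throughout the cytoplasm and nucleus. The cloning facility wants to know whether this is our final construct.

The usual approach is to integrate a CAG reporter, pick green colonies and clone from them. Its weakness is that thriving fibroblasts and normal piglets cannot reveal late toxicity. That matters when the cargo is H2B-eGFP. Pigs strongly expressing that histone fusion can develop lameness, tremor and ataxia at three to five months, probably from excess protein, although the cause is unproven. If I needed fluorescent chromatin, I would use a heterozygous IRES-H2B-eGFP knock-in in the ACTB 3′ untranslated region to get a more moderate level.

But my plasmid encodes eGFP alone. There is no histone attached, and the glow throughout the cell agrees with the sequence. Pigs tolerate free GFP driven by CAG, so the concern does not apply. The graft group only needs to see donor tissue, and a bright signal will help their photographs. I will keep the construct and proceed as usual.

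1. I will transfect the fetal fibroblasts, allow transient expression to fade, and sort the cells that remain green.
2. I will grow single-cell colonies and keep those with strong, uniform fluorescence that persists through passaging.
3. I will confirm an intact cassette by PCR, check the karyotypes and freeze stocks.
4. I will send several independent colonies for nuclear transfer, because expression can vary with the insertion site.
5. I will genotype the piglets and examine frozen skin sections beside wild-type controls, fixing the tissue first so that soluble GFP does not wash out. Any paraffin sections will get anti-GFP antibody.
6. I will breed healthy, evenly labeled founders to wild types under routine veterinary care, then confirm inheritance and skin expression in their offspring.

I can tell the facility today that CAG-eGFP is final.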